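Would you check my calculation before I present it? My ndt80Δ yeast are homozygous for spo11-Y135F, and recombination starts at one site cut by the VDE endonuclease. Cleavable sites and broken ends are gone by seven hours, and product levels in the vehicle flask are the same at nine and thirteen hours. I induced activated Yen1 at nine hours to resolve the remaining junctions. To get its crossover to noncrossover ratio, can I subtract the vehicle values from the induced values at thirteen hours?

Yes, go ahead. That subtraction misleads when arrested cells keep making breaks, because the nuclease probably consumes fresh intermediates that become noncrossovers in the control. Your cells have no such supply. Spo11 is inactive, VDE ran out of targets before induction, and your steady vehicle values show that background repair had finished. Express each product as a percentage of lane signal, subtract its vehicle value, and divide net crossovers by net noncrossovers. Present a result close to one as showing little or no bias at this site.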